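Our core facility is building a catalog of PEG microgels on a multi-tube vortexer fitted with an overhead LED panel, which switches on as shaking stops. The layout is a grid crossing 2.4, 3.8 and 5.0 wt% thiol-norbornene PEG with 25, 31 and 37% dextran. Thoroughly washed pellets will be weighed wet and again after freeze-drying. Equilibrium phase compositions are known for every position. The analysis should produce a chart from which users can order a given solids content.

The chart will be indexed by overall PEG concentration, P. Indexing by equilibrium PEG-rich composition could misorder the products, because illumination begins while the phases are apparently still partly homogenized by vortexing.

We will first confirm that each position lies well inside the two-phase region, with the dextran-rich phase predominating. Racks that stand before illumination will be remade, as long delays increase solids content. All pellets will be swollen and packed alike.

Dry mass divided by wet mass will be fitted as a + bP. The intercept is needed because solids rise less than proportionally. Orders will be filled using P = (requested fraction − a)/b, within the calibrated range only. The chart will note that pellet values include interstitial water.

Because the underlying evidence is slim, we will compare dextran levels at each P. Similar pellets will support the chart, whereas pellets tracking the PEG-rich endpoints will suggest conditions nearer equilibrium.

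Any stiffness listing will use both P and the dextran-rich to PEG-rich volume ratio as predictors, with confirmation by scaffold rheology.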